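How often is the "inert" part of a molecule really inert? Today I read that aryl azides, assumed to wait quietly for copper and an alkyne, can at millimolar concentration modify a reactive protein cysteine within an hour. A supposed dye-only control then makes a new protein species.

I also read that PCR of the plant bZIP60 message gives a little spliced-size product from entirely unspliced template, probably because a hairpin is copied badly. Unless someone runs known unspliced DNA alongside, it passes for real splicing.

Both procedures meet a susceptible feature that nobody meant to involve, and turn one form into several.

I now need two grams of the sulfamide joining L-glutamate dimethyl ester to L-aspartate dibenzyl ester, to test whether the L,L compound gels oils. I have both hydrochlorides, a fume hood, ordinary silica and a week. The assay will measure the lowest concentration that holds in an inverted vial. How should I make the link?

The customary choice would be long heating of a sulfamoyl oxazolidinone with excess amine base. My overlooked feature, like the azide or the hairpin, is the hydrogen on each stereocentre, which hot base probably removes and returns on either face. I'd have less L,L compound than I weighed, and might assign it a mixture's gelling behaviour. A PCR background can be subtracted, but I can't subtract an isomer from a gel.

The evidence is narrow, but it concerns these amino acids: published conditions can give diastereomers, and I should be ready for doubled NMR signals that may be too large to call a minor impurity. So I'll keep heat and base in separate steps. I'll heat the glutamate salt, 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride for 24 hours at 60 °C to reflux, trapping the gases. After evaporating, extracting with ether and concentrating, I'll add 1.1 equivalents of the aspartate salt in dichloromethane and cool in ice. Triethylamine goes in last, about 2.1 equivalents to neutralise all the acid, followed by 30 minutes at room temperature. I'll check the diastereomer ratio before and after chromatography.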